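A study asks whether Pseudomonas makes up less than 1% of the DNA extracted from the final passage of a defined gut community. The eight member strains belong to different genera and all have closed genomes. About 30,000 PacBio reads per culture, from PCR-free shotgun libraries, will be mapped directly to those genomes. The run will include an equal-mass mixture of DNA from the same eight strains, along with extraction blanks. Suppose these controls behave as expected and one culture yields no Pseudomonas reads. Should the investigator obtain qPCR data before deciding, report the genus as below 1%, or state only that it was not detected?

At 1% of the DNA, Pseudomonas would be expected to contribute about 300 of 30,000 reads, provided its fragments are sequenced about as readily as the others. Zero reads gives a 95% upper limit of roughly three in 30,000, or 0.01%. For the true share to reach 1%, its DNA would have to be under-represented about a hundredfold somewhere between the tube and the count.

The first possible loss is at lysis, where cells may fail to release their DNA. The question concerns the extracted DNA, however, so anything left behind lies outside the quantity being estimated. Pseudomonas is also generally easy to lyse.

During library preparation, its GC-rich DNA could be disadvantaged by amplification, but these libraries are PCR-free. Any substantial bias in ligation or sequencing would appear in the equal-mass mixture, where the same strain should supply about an eighth of the data. Size selection could remove Pseudomonas DNA if it were unusually fragmented in this culture, a possibility the mixture does not fully test. Yet nearly all of it would have to be lost while the co-extracted DNA survived, and nothing described suggests such selective damage. Ordinary differences in read length could shift read share relative to mass share, but by far less than the available margin.

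Once sequenced, the reads could be left unmapped or assigned to another member. Long reads, closed genomes and eight separate genera make that very unlikely, and correct recovery from the mixture tests the mapping directly. Contamination or barcode leakage would tend to add Pseudomonas reads, and the clean blanks give no sign of foreign DNA diluting the sample.

A qPCR assay might detect a trace below the sequencing limit, but that would not change the answer at 1%. Saying only that the genus was not detected would discard a well-supported quantitative bound. The investigator should report Pseudomonas as below 1% of the extracted DNA, giving the zero count and read total, without qPCR and without claiming that it is absent.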